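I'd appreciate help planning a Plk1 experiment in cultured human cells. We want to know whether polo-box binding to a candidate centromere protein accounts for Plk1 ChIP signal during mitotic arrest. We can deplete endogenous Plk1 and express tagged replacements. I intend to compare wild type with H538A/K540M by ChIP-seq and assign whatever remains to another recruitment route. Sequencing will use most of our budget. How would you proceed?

Find out how complete that mutant's defect is before you pay for sequencing. In G2/M-arrested budding yeast, the corresponding phosphate-pincer allele of Cdc5 keeps around 50–70% of its signal at cohesin, although recruitment relies almost entirely on polo-box docking to Scc1. I suspect Plk1 could mislead you similarly, so here is what I would do.

1. Align the polo-boxes and build the human equivalent of Cdc5-W517F/V518A/L530A or W517F/H641A/K643M. Both strip nearly all Cdc5 from yeast cohesin, which makes either a sensible first try. My money is on their disrupting cleft contacts that the pincer mutant retains, though they might just fold badly.

2. Express wild type, the pincer mutant and the triple mutant at near-endogenous levels. Keep native Plk1 present while growing the lines, then deplete it for the assay and check that all lines reach a comparable arrest.

3. Blot the soluble fraction. A scarce protein can give low ChIP signal for trivial reasons, and even a matching band tells you nothing certain about folding.

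4. Run ChIP-qPCR at a few target sites in three independent cultures, including untagged cells. For each allele, calculate retained signal as (mutant − untagged)/(wild type − untagged).

5. Test the candidate partner with Plk1 left unchanged. Replace its serines and threonines with alanine in groups, and include residues outside Cdk consensus sites. In yeast Scc1, the Cdk sites are dispensable for recruitment, while a group of five other serines is required. Verify that each partner mutant still reaches centromeres, then measure Plk1 there.

6. Let the pilot choose the libraries. If H538A/K540M falls to background at normal protein levels, sequence it as planned. If it leaves signal that the triple and partner mutants remove, treat it as a partial allele and spend the budget on the triple mutant.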